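**Handout: Getting a probe to its destination**

After a night in darkness, an isolated leaf cell can hold a tagged membrane protein in the chloroplast's fluid interior, short of its proper membranes. Light lets it finish the journey, probably by building a proton gradient. Evidently a well-made, correctly addressed protein can still go undelivered.

**Exercise.**

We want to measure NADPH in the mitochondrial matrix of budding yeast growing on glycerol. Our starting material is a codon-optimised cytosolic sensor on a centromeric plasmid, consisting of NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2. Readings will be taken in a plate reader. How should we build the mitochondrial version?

**Solution.** This sensor also faces a transport step that expression alone cannot vouch for. It corresponds to the leaf protein, and the matrix to the destination membranes. If it stalls outside, the plate reader will pass off cytosolic NADPH as mitochondrial.

The remedy differs, because the known obstacle lies in the construct. The 45-residue linker prevents accumulation in human mitochondria and plant chloroplasts, for unknown reasons, while a 30-residue version reaches both. In yeast, this is a suspicion to test.

Join a standard yeast presequence to NTRC, a 30-residue linker and roGFP2. Build the original length alongside, with the same presequence, before trying stronger signals or new linker compositions. Image both against a mitochondrial marker, and take forward one that overlaps it and still responds to altered NADPH supply.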